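When testing whether a response to the Piezo1 agonist Yoda1 depends on Notch, it is tempting to credit Notch with whatever the γ-secretase inhibitor DAPT removes. But DAPT also weakens the upstream signal. In cultured human microvascular endothelial cells, it lowers the Yoda1 calcium response by about 30%, an estimate that rests on limited evidence. A modest downstream loss therefore does not by itself implicate Notch or γ-secretase.

Why calcium falls is unknown. DAPT may act off target, or γ-secretase may itself support calcium entry. The drop is unlikely to explain DAPT's complete block of Yoda1-induced Notch1 cleavage, whose final step γ-secretase performs. Whether it is enough to shrink a downstream response modestly isn't established, so use controls that work either way.

1. Measure the calcium response with each inhibitor and with its vehicle, using the cells, doses and timing of your downstream assay. A workable method is to load 2 µM fura-2-AM for one hour, wash for 30 minutes, record a 60-second baseline and add Yoda1. Compare areas under the baseline-subtracted 340/380 ratio, including controls without Yoda1. Don't subtract the percentage drop from your downstream result, because the two need not scale together.

2. Block the pathway another way. In these cells, the ADAM10 inhibitor GI254023X at 5 µM suppresses Notch1 cleavage and target gene induction, as 10 µM DAPT does, but without detectably changing the calcium response.

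3. Confirm the block. With 0.2 µM Yoda1, workable readouts are cleaved Notch1 at 30 minutes and HES1, HEY1 and DLL4 transcripts at two hours. Both inhibitors lower basal cleaved Notch1, and a baseline near background makes fold changes unreliable, so normalise to the shared vehicle control.

4. To implicate Notch1 specifically, try NOTCH1 knockdown, since both proteases have other substrates. Check calcium after any knockdown, including ADAM10.

The calcium drop applies to static cardiac microvascular cultures given DAPT together with 0.5 µM Yoda1. It isn't established for other doses or timing, other cells, or shear stress, so run the check whenever you use DAPT to dissect a Piezo1 response.

If DAPT leaves calcium unchanged in your system, this confound is unlikely. If calcium falls, credit the pathway only when a blocker that spares calcium in your hands also reduces the response. If only DAPT reduces it, report the result as inconclusive, with the weaker calcium signal as a possible explanation.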